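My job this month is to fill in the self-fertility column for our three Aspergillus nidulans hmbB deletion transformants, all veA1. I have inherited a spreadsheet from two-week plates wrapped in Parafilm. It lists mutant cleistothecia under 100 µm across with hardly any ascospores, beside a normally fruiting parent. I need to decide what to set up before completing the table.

Numbers like these arise when someone seals plates to encourage selfing, which suits the parent but leaves hmbB mutants nearly barren. Unwrapping ordinary plates will not help either, because the mutant apparently needs intermediate aeration. I will pour 40–45 mL per 9 cm dish and incubate unsealed in darkness at 37 °C. Then I will search colony perimeters for the few normal-sized cleistothecia. Spores become abundant over four to six weeks while viability falls, so week four is my main harvest. The evidence is limited, so I will run sealed and ordinary unsealed plates alongside.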